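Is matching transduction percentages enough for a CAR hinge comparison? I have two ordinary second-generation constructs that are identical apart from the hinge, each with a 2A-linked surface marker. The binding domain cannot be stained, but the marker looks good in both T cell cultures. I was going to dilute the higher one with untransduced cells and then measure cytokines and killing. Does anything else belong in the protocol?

You could end up discarding a good hinge because its CAR protein never accumulated. A 2A-linked marker can stain well while the receptor is nearly absent, and success with one construct does not vouch for its near twin. The evidence is too limited to say how frequently this occurs, but a western blot will check your own pair.

At about day five, before diluting anything, lyse roughly five million cells from each culture and a donor-matched untransduced control. Run equal protein under reducing conditions and probe with an antibody to the CD3ζ cytoplasmic tail. Every lane should show native CD3ζ around 16 kDa. Transduced lanes should also show the larger CAR.

Compare CAR signal ÷ loading control ÷ marker-positive fraction, using unsaturated bands. There is no validated threshold, and this reflects total protein, including any inside the cell. Similar values support your dilution plan, whereas a large gap confounds the comparison.

If one CAR is scarcely visible, sequence its plasmid and remove the marker cassette. If that restores expression and activity, compare both hinges without the cassette.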